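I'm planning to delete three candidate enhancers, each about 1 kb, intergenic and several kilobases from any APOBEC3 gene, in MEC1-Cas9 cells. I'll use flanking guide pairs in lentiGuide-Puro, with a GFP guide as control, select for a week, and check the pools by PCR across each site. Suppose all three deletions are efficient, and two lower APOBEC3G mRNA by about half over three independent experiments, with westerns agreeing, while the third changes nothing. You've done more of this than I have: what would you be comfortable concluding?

Let's ask what else could halve APOBEC3G. The GFP guide makes no genomic cut, so we might be seeing a response to DNA damage. But our third pair cuts efficiently in the same region and changes nothing, which argues strongly against a general effect of cutting or selection.

We could also get larger deletions or rearrangements that reach the gene, particularly in a duplicated cluster. To halve expression in a pool, though, these would have to disable roughly half the APOBEC3G copies, from several kilobases away, with two separate guide pairs. Such events are usually a minority, and we aren't picking clones that could magnify a rare one. PCR misses alleles that lose a primer site, but efficient recovery of the intended deletions gives us no reason to suspect damage on that scale.

So we can comfortably conclude that two regions are each needed for full APOBEC3G expression in MEC1 cells, at both RNA and protein levels, as expected of enhancers. Any remaining intact alleles mean that half may understate their contributions. The third is dispensable for APOBEC3G under these conditions, although it could be redundant or active elsewhere. We haven't yet shown direct promoter contact or whether the two effects add together.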